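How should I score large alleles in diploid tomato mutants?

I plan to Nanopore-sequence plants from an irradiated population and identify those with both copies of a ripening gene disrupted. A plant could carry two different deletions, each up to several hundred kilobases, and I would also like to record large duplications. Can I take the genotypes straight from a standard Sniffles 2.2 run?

Counting default calls is customary, but it can undercount damaged alleles. In human data, Sniffles' coverage filter can discard the larger of two deletions. Tomato might be affected too, so test a known mutant.

Rerun with `--long-del-coverage 1.5 --long-dup-coverage 1.1`, which rescues the human deletion, and check new calls for junction reads and reduced depth. Plot coverage across the gene and flanks. Large human gains can elude tuning and realignment, presumably through a caller limitation, so optically map unexplained shifts. Leave plants unscored until both runs are done and their depth is explained.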